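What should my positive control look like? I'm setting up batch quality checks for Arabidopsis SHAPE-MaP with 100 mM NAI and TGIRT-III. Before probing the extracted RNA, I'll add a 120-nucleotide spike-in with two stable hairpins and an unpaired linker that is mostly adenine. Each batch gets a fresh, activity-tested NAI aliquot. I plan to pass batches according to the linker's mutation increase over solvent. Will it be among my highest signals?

Best answer: People will warn you about hydrolysed reagent, but fresh, tested aliquots cover that. Notice instead that your standard represents mainly one type of target while vouching for all of them. A control like that reports the method's sensitivity to its own type, and if that happens to be low, a sound run looks like a failure.

Your linker is essentially an adenine sensor. A modest reading could lead you to discard good libraries, or to decide that the linker has paired with something.

I would provisionally expect it to fall below unpaired regions of mixed sequence. Adenine is a strong responder in other SHAPE assays, including those that count NAI-induced stops, but it can be the weakest when TGIRT-III reads NAI adducts as mutations. The reason is unsettled, and there is no established figure from which to set your threshold.

Run a replicated pilot first. Require 1,000 reads per position in treated and solvent libraries, and calculate the increase separately for each base at accessible, unpaired rRNA sites. If the linker matches the adenines there while the other bases run higher, its modest signal points to the assay and needs no pairing to explain it. Set the pass mark from that pilot, and include unpaired cytosines, guanines and uracils in the decision.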